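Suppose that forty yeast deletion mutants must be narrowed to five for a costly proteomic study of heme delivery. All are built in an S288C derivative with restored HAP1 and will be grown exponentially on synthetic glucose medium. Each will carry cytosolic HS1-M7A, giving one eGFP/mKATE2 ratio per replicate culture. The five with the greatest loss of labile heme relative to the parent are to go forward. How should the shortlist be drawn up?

A ranking of losses is meaningful only if the parent's sensor has heme to lose. M7A is about 20-60% occupied in ordinary S288C derivatives, but that baseline depends on their defective HAP1. Restoring the gene takes away roughly 30 percentage points, often leaving less than 10%. Mild and severe losses can then read alike, and the shortlist would be chosen largely by noise. Because M7A sometimes reaches 40% even with functional Hap1, the sensor has to be chosen by measurement.

1. Verify that the parent and all mutants have the restored allele.
2. Introduce M7A and the high-affinity HS1 separately into the parent.
3. Obtain each sensor's R_empty, its eGFP/mKATE2 ratio after 14-16 hours of growth in 500 μM succinylacetone.
4. Obtain each R_full by incubating cells with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C and washing them. Untreated HS1 is no substitute, since it need not be saturated here.
5. Measure the untreated ratio R and calculate occupancy as (R − R_empty)/(R_full − R_empty). Repeat on another day, because baselines vary.
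6. Retain M7A if it lies farther from both limits than replicate noise. If both sensors appear empty, check the calibration and total heme before continuing.
7. If M7A is at its floor while HS1 is well loaded, the parent is behaving normally, and HS1 is the first candidate. A good baseline suggests that it will report losses but does not demonstrate it. Confirm that lower succinylacetone doses, giving partial depletion, reduce its occupancy.

Express the results as occupancy, since concentrations require assumptions about affinity and heme oxidation state. Assay total heme separately, as an emptier sensor does not by itself show deficiency. Screen the mutants only when a sensor has passed these checks, and send forward the five with the largest reproducible drops in its occupancy.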